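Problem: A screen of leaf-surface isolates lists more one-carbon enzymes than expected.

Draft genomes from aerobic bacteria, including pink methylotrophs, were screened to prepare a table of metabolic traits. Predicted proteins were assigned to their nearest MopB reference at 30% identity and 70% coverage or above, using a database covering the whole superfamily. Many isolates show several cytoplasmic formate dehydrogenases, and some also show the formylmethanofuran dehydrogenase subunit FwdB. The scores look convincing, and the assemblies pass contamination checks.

Likely cause: The catalytic categories may contain relatives that no longer bind the metal cofactor. Complex I subunit NuoG/Nqo3 can be labeled formate dehydrogenase, and the scaffold protein FhcB can be labeled FwdB. Having these relatives in the database does not prevent the error, because the shared fold dominates the score. Its frequency is poorly quantified and has to be measured for each collection.

Remedy: Examine the metal ligand in all hits. Reviewing only marginal matches leaves high-scoring errors in the table.

1. Return to the DNA, repeat the search, and translate the complete genes. Carry selenocysteine through to the alignment, since automatic annotation often ends a protein at that codon.

2. Align formate dehydrogenase candidates with characterized enzymes and NuoG, and align FwdB candidates with characterized FwdB and FhcB. In each alignment, identify the metal-ligating position from a known enzyme structure. Avoid mistaking an iron-sulfur cysteine for it.

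3. Accept a sequence if that position holds cysteine or selenocysteine. Reject it if the region aligns well and the ligand is absent. Record partial or ambiguous sequences as unresolved.

4. Compare the decisions with tree placement and nearby genes. A complex I cluster favors NuoG, whereas formate dehydrogenase partners favor the enzyme. Add more diverse references if complex I repeatedly appears to lack NuoG.

5. For each family, divide the genomes with an accepted sequence by all genomes screened. Present the value with and without unresolved sequences, state the proportion of hits rejected, and reorder the families by the new counts.

Limits: Until these steps are complete, call the hits homologs and treat their counts as upper bounds on detected carriers. An intact ligand does not demonstrate activity, substrate or direction. Do not extend this residue rule across the superfamily, because some members use serine or aspartate, and AioA and IdrA work without a protein ligand to the metal.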